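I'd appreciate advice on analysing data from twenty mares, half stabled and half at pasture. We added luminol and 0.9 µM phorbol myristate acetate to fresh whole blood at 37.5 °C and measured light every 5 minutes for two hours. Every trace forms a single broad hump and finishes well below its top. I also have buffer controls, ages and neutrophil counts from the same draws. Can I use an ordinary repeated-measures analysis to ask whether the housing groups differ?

Yes, you can. The thing I check first with horses is whether the instrument was stopped too soon. Under your conditions their blood tends to be brightest at about 50–60 minutes, so a short schedule taken from mammals that peak at 10–15 minutes can finish while the light is still increasing. Your two hours exceed the recommended 90 minutes, and every mare's trace has come down. You have captured the peaks, and nothing needs repeating.

Look over the buffer controls for unusual background, then express each reading relative to that mare's neutrophil count, because light depends on how many cells are present. Fit a mixed model with housing, time as a factor and their interaction. Give each mare a random intercept, and use autoregressive errors because neighbouring readings are correlated. Let AIC or BIC decide whether age belongs in the model, as output per cell seems to increase in older horses.

Make that your primary result. Add peak height and area under the curve as supporting descriptions, expecting them to tell much the same story.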